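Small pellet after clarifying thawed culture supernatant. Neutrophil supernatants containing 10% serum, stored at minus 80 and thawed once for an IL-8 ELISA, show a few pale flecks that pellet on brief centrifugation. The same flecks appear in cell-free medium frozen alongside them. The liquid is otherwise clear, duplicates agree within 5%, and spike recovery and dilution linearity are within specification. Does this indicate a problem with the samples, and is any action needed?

No, the samples are fine, and the ELISA results can be used as they stand. Pale flecks are common in thawed medium containing serum and usually consist of fibrin, lipoproteins or calcium phosphate. Their presence in the cell-free medium shows that they come from the medium itself, while the close duplicates, spike recovery and dilution linearity indicate that the assay is performing properly.

The only action needed is to keep the handling consistent:

1. Thaw the samples completely and mix gently, because solutes concentrate unevenly during freezing.
2. Centrifuge at about 10,000 g for five minutes at 4 degrees, or keep your present spin if it already clears them. Treat the medium blank in the same way.
3. Transfer the clear liquid to a fresh tube, leaving a little above the pellet so that flecks cannot block a tip or settle in a well.
4. Return any material you want to keep to minus 80 in single-use aliquots, noting the extra thaw.

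There is no need to repeat the assay, change the serum or filter the samples, as filtering can cost both volume and cytokine. For the methods section, it is enough to say that supernatants were stored at minus 80, thawed once and clarified by centrifugation.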